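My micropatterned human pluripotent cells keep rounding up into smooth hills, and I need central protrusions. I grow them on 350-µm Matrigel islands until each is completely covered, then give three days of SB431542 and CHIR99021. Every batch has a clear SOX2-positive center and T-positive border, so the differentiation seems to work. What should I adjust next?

Start induction while most islands are at least about half covered and still have exposed matrix. Colonies that are full at that moment mostly form domes. They usually keep the SOX2 center and T border, so your staining cannot show that the density was right.

Feed the morning after seeding and check coverage that afternoon. If the islands have already filled, reseed more lightly. Otherwise, once they are in that window, give 10 µM SB431542 and 3 µM CHIR99021, renewed daily. After three days, look in confocal side views for a localized peak above a flat base.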